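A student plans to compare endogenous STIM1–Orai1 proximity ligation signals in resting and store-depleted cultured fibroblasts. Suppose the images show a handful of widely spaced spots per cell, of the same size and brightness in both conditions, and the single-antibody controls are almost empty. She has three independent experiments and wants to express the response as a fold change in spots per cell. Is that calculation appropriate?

Counting loses information when signals overlap or spots change in size or brightness. Store depletion can enlarge STIM1–Orai1 spots without detectably multiplying them, although results vary between labs, so each system needs checking.

Her images supply that check. The spots are well separated, so each is counted once. With N spots of constant area a and brightness b, total area is Na and total signal is Nb. Both constants cancel between conditions, leaving the ratio of counts. She should divide depleted by resting spots per cell in each experiment, as planned.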